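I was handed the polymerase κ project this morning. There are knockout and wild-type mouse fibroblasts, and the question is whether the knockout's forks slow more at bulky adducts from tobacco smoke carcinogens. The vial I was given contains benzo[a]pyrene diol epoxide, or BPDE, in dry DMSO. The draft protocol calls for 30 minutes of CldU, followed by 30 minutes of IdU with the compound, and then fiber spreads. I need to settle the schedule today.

My first question is whether lesions will be present while IdU is being incorporated. If the compound needed cellular activation, they might not be. That is the concern with illudin S, whose effect builds for hours after removal. For that drug I would label the baseline, treat, and wait about three hours before IdU, accepting separated tracks.

But my vial holds the diol epoxide. The parent hydrocarbon needs metabolism, whereas BPDE is already the reactive product. It attacks DNA directly and is short-lived in water, so adducts will form early in the second pulse. I have no activation lag to allow for, and a gap would cost me the ability to follow individual forks.

I will keep the pulses back to back, with a quick wash between them, and dilute the BPDE into medium just before use. Each genotype gets a matching DMSO dish. I will score joined two-color tracks, divide IdU length by CldU length on each, and ask whether treatment lowers that ratio further in the knockout. The draft can go ahead.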